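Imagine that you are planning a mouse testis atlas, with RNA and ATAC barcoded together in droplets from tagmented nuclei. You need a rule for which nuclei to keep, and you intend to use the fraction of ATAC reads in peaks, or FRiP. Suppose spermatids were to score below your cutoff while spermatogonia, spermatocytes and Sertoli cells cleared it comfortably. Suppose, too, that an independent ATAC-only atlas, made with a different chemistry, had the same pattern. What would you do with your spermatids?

You would keep them, and judge their quality against other spermatids.

Now, there are times when low FRiP should send you back to the bench. When tagmented nuclei go through one-step droplet RT-PCR, pushing magnesium from 2 to 4 mM, or stretching out reverse transcription, buys you RNA at the expense of FRiP. That is why we normally put decoy DNA and an adapter blocker into the 4 mM mix.

But look at who scores low here. It is one cell state, and its neighbors, which sat in the very same mix, are fine. And the pattern turns up again in data made by another chemistry altogether. Together, those tell you to read it as a feature of the cells. Spermatids stay lower even with the additives present, so turning down the magnesium would cost you transcripts in pursuit of a biological difference.

So annotate your cell types first, plot FRiP within each, and remove the nuclei that are outliers for their own type. Leave the reaction as it is.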